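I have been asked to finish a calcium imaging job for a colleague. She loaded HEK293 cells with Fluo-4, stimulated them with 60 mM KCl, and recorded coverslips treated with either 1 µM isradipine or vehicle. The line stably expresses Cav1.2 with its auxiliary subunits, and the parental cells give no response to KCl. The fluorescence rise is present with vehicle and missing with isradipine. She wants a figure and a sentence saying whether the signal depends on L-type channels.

Is one drug enough for that sentence? I would hesitate if these were spontaneous waves in something like mouse renal pelvis, where several channel types coexist. There, a surviving signal could be carried by Cav1.3, which is less sensitive to dihydropyridines, and a vanishing one could involve isradipine acting on T-type channels. I would then need several dihydropyridines across concentrations, with TTA-A2 alongside.

Here, though, the parental cells do not respond, so the signal depends on the channel that was introduced, and that channel is Cav1.2. There is no native response for isradipine to remove by another route. Extra blockers would have no competing explanations to separate, so her design is sufficient.

I will subtract background, take F0 as the mean fluorescence before KCl, and calculate peak (F − F0)/F0 for each cell. I will average within coverslips, then compare drug with vehicle across independent culture days. The figure will show traces beside those daily averages, and the sentence will say that the evoked rise depends on L-type channels.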